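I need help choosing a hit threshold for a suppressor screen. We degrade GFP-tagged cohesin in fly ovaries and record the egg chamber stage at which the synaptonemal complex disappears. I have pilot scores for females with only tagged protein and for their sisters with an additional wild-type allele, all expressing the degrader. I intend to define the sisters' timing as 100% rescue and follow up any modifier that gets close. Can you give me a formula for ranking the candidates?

That scale could award full rescue to a modifier that restores only about half the lost time. The sisters also lose subunits from assembled cohesin, so their complexes may disappear early despite the wild-type allele.

Score tagged-only females lacking the degrader, and call their mean disassembly stage U. With D for degraded tagged-only females and M for those also carrying the modifier, percent rescue is 100 × (M − D)/(U − D).

Treat the sisters as partially depleted. Evidence from other groups is mixed, so check where they fall on this scale before fixing your threshold.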